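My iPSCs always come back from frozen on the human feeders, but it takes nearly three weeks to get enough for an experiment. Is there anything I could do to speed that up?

Yes. If you aren't already using it, add 10 µM Y-27632 for the first 24 hours after thawing. Slow recovery usually means that few cells survived, and this ROCK inhibitor can save you several days to a week. Three weeks isn't unusual on feeders, so your cells are probably fine.

- Plate more densely, putting a vial into one well of a six-well plate, or thaw two together.
- Handle them gently. Thaw until a sliver of ice remains, add medium dropwise and keep any clumps intact.
- Plate feeders a day or two ahead and feed daily. On fibroblasts, use 4 to 10 ng/ml fresh bFGF, which decays quickly at 37°C. On mesenchymal stem cell feeders, added bFGF can suppress recovery, so try a parallel well without it.
- Freeze your next batch while it is growing actively, after an hour with Y-27632. CryoStor CS10 is worth trying if survival stays low.
- For cultures adapted to mesenchymal feeders without bFGF, try freezing Accutase single cells. They can give more colonies than collagenase clumps, perhaps because DMSO penetrates more evenly. The gain is uncertain, so compare matched vials and check karyotype before switching.

Look at the plate around day 5 to see where the time goes. A few colonies growing well point to losses during freezing or thawing, whereas many sluggish ones point to feeders or medium. If growth stays slow after passaging, test for mycoplasma and try another feeder batch.

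For frequent experiments, the biggest saving is to keep a maintenance plate going and split from it, replacing it from the bank every ten passages or so.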